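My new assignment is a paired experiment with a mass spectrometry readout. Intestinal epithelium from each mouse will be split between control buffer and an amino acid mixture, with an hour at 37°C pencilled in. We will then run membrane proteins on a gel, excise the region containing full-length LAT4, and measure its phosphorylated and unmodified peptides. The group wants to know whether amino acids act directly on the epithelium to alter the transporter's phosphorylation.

I should start from washed, intact villi and cut the warm treatment to about ten minutes, with twenty as the ceiling. Scraping would be quicker, but it probably spills cell contents into mucus and digestive proteases. Degraded LAT4 would be missing from my gel slice, however sensitive the spectrometer. It also breaks down in isolated villi, which rules out the hour.

Working at 0–4°C, with protease and phosphatase inhibitors at collection, I'll wipe the opened gut and shake pieces through three washes of PBS free of calcium and magnesium. They then rotate for 30 minutes with 2 mM EDTA. Five soft inversions in fresh PBS, followed by fifteen hard ones in another change, should free the villi. I'll pellet, rinse, divide and treat them, then chill and sonicate with fresh inhibitors before preparing membranes.

Phosphorylation differences can outlast this isolation, though how much they shift meanwhile is unknown. Before booking instrument time, I'll blot villi warmed for zero, ten and twenty minutes, checking the phospho signal, the intact band and any fragments.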